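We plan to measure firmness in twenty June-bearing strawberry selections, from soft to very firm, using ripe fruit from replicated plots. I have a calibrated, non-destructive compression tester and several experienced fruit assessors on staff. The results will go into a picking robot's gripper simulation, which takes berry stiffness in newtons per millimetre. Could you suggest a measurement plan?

Firmness measurements can correlate well enough to look interchangeable and still carry different amounts of genetic signal. That matters in association mapping and genomic prediction. In strawberry families spanning soft to very firm, trained hand scores reveal associations that a compression tester misses, though this isn't established across populations and instruments.

Your simulation, however, needs newtons per millimetre. A nine-point score supplies neither force nor distance, so the tester is the right tool.

Verify its force and displacement calibration, and sample berries of comparable ripeness from every plot. Keep fruit temperature, orientation, contact surface and loading speed consistent, and as close to the robot's working conditions as you can. Record each berry's size and its force and displacement over the intended gripping range. Calculate stiffness as the change in force divided by the change in displacement over the approximately linear part of that range.

Give the engineers each selection's mean and spread, along with the test conditions. Go ahead with compression alone, and leave your assessors free for other work.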